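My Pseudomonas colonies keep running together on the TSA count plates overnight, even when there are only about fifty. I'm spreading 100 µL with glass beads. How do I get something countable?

Your plates are most likely too wet. Pseudomonas swims through any surface film, so even fifty colonies can merge. Dry the plates with their lids ajar in a flow cabinet for 20 to 30 minutes, until there are no droplets but the agar hasn't wrinkled. Shake the beads until the liquid has soaked in, tip them off, and wait another ten minutes before incubating upside down. Let refrigerated plates warm up first to avoid fresh condensation.

The colonies may also just be growing too large, as P. aeruginosa readily does on TSA at 37 °C. Count at 14 to 16 hours, or incubate overnight at 30 °C. Mark the colonies and check again at 24 and 48 hours, because cells injured by a treatment can appear late.

Your current plates should tell you which it is. Smears and trails point to moisture, while broad, round colonies touching at their edges point to overgrowth. I'd make both changes next time and also plate a twofold dilution for extra room.

If they still spread, raise the agar to 2% to curb swarming, or use pour plates with agar cooled to 45 °C and a thin overlay, which keeps colonies small. Avoid switching to cetrimide for counts of treated cells, since it can suppress injured survivors.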